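At the bottom membrane of a cell from a blood vessel's lining, the regulator DLC1 can all but abolish activation of the signalling protein Rho. Break the cell open and measure its total active Rho, however, and DLC1 seems to have done nothing, because the extract includes Rho from everywhere else.

In nematodes at 25°C, bacterial diet mainly changes how many adults die young. A survival test that weights all ages equally can miss this, as later deaths dilute or offset the difference. One measurement pools places and the other pools ages, and each loses an effect confined to one portion. We ask users to bear this in mind when bringing us requests like the following.

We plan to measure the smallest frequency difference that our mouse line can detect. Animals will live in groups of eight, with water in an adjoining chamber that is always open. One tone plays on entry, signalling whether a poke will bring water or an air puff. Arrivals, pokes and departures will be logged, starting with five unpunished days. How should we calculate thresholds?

An open door admits visits of more than one kind, and a response belonging to one kind will look weak in the total. Drinking attempts are the equivalent of the bottom membrane or the early deaths. Quick dashes, which probably have nothing to do with thirst, supply the dilution. Scored as withholding, they inflate false alarms and compress d′, so your line would seem to need a larger frequency difference than it does.

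Start by plotting visit durations from the unpunished days. If there is a sharp, brief peak almost free of pokes, fix a cutoff covering it, and exclude shorter visits for both tones alike. Only then calculate d′ from withholding on punished and safe visits, and find where it crosses 1. Duration separates the parts less cleanly than a microscope isolates a membrane, because the warning tone itself drives some quick exits. Therefore try neighbouring cutoffs, distrust the filter if hit rates collapse, and report thresholds with and without it.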